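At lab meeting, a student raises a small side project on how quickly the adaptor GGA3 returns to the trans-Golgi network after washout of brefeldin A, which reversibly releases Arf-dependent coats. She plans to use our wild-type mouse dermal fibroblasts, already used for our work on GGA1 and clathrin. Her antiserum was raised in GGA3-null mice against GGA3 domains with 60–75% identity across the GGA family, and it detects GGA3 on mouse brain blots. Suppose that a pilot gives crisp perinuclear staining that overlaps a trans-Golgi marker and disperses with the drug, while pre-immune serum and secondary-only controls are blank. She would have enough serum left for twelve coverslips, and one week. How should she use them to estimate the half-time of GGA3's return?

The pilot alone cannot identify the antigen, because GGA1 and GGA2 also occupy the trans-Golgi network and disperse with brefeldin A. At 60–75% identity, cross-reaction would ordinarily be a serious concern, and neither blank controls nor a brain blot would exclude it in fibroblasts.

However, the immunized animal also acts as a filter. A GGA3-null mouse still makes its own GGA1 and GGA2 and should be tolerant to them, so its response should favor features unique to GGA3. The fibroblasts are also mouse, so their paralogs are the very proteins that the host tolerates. Yet that filter depends on developing B cells meeting the self protein, and GGAs are cytosolic. B cells recognizing shared surfaces may survive, then receive T-cell help through the foreign parts of GGA3. The serum's origin therefore cannot establish specificity.

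How much a leak matters depends on abundance. GGA3 has been detected only in brain, whereas these fibroblasts are already used to study GGA1. If they contain little GGA3, even weak cross-reaction could supply nearly all the staining. It would still be crisp and drug-sensitive, and would give a convincing recovery curve for the wrong protein.

She should first spend two coverslips on fibroblasts given GGA3 or control siRNA for about three days, stained and imaged identically, with depletion confirmed by quantitative PCR to spare serum. If the perinuclear signal largely disappears, the other ten can form two runs of five: untreated, a five-minute drug pulse without washout, and about 2, 6 and 20 minutes of recovery. Enrichment at the trans-Golgi marker over cytoplasm would then give a rough half-time.

If the signal persists, she should save the serum and report only that it labels a drug-sensitive Golgi compartment. There is a real risk that the pilot shows GGA1, so no half-time should be assigned to GGA3 until the staining is shown to depend on it.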